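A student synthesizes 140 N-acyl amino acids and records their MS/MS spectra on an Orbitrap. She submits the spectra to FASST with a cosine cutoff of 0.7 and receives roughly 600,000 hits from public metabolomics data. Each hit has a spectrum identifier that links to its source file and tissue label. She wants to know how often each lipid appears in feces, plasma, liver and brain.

**1. Can she tally these hits by tissue once a few mirror plots look convincing?**

No. The index scores simplified spectra, which can conceal conflicting peaks, so it only nominates candidates. For lipids dominated by a few shared fragments, most hits may fail the same cutoff on raw data. Inspecting a handful leaves all the others untested.

**2. What must happen before she counts?**

She must retrieve and rescore the raw spectrum behind every hit, excluding those that are unavailable. She matches peaks one-to-one within 0.02 Da and scales both spectra alike. The cosine is the sum of paired intensity products divided by √(Σa² × Σb²), where a and b include all intensities in the two spectra. She retains scores above 0.7 with at least three matched ions, reviewing two-ion spectra manually.

**3. Could she rescore one lipid and scale the rest accordingly?**

No. One query may keep most hits while another loses nearly all, so she records survival separately for each. She then tallies the survivors by tissue, treating them as putative until confirmed with standards.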